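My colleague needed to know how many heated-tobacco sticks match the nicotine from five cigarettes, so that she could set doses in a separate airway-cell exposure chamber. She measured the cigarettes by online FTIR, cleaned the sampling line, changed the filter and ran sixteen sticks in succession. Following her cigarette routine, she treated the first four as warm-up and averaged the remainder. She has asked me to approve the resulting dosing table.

The table may overdose the cells. Successive sticks can coat the line and filter with condensate that traps nicotine, even where cigarettes read steadily, and an understated yield calls for too many sticks. Her discarded sticks are probably her best. She should average from stick one, stopping before nicotine falls or starts peaking after acetaldehyde, and replicate with short runs on a cleaned path. Dividing the five-cigarette total by that mean gives the stick count. This effect is not widely verified, so she should check against direct pad collection before dosing.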